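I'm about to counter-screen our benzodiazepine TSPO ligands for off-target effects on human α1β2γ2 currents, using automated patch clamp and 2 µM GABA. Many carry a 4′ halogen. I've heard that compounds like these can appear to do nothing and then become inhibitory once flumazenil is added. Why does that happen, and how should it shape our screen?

The effect is real for some of these compounds, but its cause is unsettled. The inhibition probably originates somewhere other than the classical benzodiazepine site. Potentiation through the classical site might ordinarily offset it, though that has not been demonstrated. Less plausibly, flumazenil could sensitise the receptor to inhibition, or lift the baseline slightly for the compound to lower.

Whatever the cause, a single curve could wrongly clear a ligand. Screen seemingly clean ones over 0.96–3000 nM with and without 3000 nM flumazenil, in four independent runs or more. Include GABA-free pre-application, maintain flumazenil through both applications, and confirm diazepam blockade. Normalise to each arm's vehicle and flag currents below GABA plus flumazenil.

For flagged ligands, measure GABA, added flumazenil, and then added 3000 nM ligand in the same cells, adjusting for rundown with time-matched, ligand-free flumazenil wells. Ending clearly below both earlier values excludes simple baseline reversal. If only a rise disappears, retest with an antagonist that causes none.

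Put confirmed ligands on your off-target list as showing inhibition in the presence of flumazenil.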